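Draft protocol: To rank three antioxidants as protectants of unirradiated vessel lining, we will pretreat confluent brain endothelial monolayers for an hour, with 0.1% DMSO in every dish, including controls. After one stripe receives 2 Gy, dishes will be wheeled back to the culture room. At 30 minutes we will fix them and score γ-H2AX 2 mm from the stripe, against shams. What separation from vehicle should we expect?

Comments: DMSO itself scavenges radicals, but its concentration is equal throughout, so it is controlled for.

The trolley is a second treatment, however, because it stirs cultures in the middle of their response. Cells that hand a signal from neighbour to neighbour probably need their secretions to linger nearby. Washing those into the whole volume could act much like an inhibitor.

In these monolayers, movement after partial irradiation can cut bystander damage at the very distance you will score. The vehicle dishes would then have less damage for a drug to prevent. Since the excess is small even at its peak, hours after you will fix, expect compressed differences, and a useful compound might look inactive. Support for the movement effect is narrow, so its size must be measured locally.

1. Add all compounds before exposure, and do not change the medium afterwards.
2. Irradiate on a warmed platform, and leave each dish untouched until it is fixed there at 30 minutes.
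3. If the trolley cannot be avoided, first compare wheeled and stationary vehicle dishes, each with matched shams and the same fixation time.
4. Take the difference between their sham-corrected scores as the handling bias, and confirm that enough response remains to rank the drugs.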